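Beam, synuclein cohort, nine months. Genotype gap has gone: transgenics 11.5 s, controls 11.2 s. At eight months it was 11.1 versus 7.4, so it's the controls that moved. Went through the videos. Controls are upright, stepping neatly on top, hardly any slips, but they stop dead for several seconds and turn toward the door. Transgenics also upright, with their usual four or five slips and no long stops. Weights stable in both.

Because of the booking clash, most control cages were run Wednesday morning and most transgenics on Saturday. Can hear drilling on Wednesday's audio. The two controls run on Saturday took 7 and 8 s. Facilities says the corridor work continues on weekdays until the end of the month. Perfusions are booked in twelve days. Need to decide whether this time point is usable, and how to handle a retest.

The latencies aren't usable as a genotype comparison, because genotype is confounded with day. Drilling almost certainly made the controls pause: they step normally, and Saturday's two match the eight-month times. Slips still separate the groups, so I can report those with the caveat. Subtracting pauses won't rescue the times.

I'll retest everyone this weekend, once Facilities confirms no work, keeping any remaining quiet day before perfusion in reserve. Same beam and usual hour, an hour's acclimation, genotypes interleaved, and one refresher crossing each. I'll score latency, slips and pauses blind, and record now that the retest replaces the original, noting the extra practice.

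If controls still stop, they may have learned to fear the room, so I'll move the beam somewhere quiet and rerun both groups. Perfusions can stay booked.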